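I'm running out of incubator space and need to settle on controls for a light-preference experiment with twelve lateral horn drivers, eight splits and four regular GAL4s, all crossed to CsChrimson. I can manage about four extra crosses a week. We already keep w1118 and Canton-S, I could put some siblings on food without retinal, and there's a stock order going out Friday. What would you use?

I'd order empty split-GAL4 and empty GAL4 (pBDPGAL4U) on Friday and cross each to your CsChrimson stock. You need both, because empty splits can be attracted to red light even when empty GAL4s aren't. Assuming your drivers are Janelia lines, these match their backgrounds and control for both leaky CsChrimson expression and the flies' own response to the light. Check that the landing sites match, usually attP40 and attP2 for splits and attP2 for regular GAL4s.

Your four weekly crosses could go like this:

- Use two for the empty split, since it serves eight drivers and needs plenty of flies.
- Use one for the empty GAL4, which serves the other four.
- Use one for a positive control, such as Gr66a-GAL4 for avoidance, to catch bad retinal or a rig fault.

Run the matching control in every session, with the same sex, age, retinal batch and dark rearing. That gives you the baseline for your stocks and rig, so test each driver against it. If the control prefers the light, a line scoring zero may be driving avoidance.

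Until the stocks are ready, w1118 crossed to CsChrimson is a reasonable stand-in for pilot runs only, though it's the better control for any driver backcrossed into your w1118. I'd skip Canton-S, which matches neither parent.

Save the no-retinal siblings and driver-only crosses for confirming hits. The siblings match genotype exactly and need no extra cross, but ordinary food can support a little CsChrimson activity, so they may still respond weakly.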